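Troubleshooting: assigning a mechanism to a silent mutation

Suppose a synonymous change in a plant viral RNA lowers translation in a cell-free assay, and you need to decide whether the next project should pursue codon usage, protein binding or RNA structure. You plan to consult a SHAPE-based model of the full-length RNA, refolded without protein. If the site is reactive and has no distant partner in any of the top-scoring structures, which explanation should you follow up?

Keep long-range pairing among the explanations, because that result does not exclude it. In refolded, protein-free tomato bushy stunt virus RNA, SHAPE-directed folding misses some functional pairings spanning 1 kb or more. Neither suboptimal structures nor small parameter adjustments restore them. This is partly because some pairings are largely unformed in the sample and barely affect its average reactivity. In another plant viral RNA, assume that such an omission is possible. Overlooking one could send the whole project after the wrong mechanism.

1. Compute the optimal full-length structure with SHAPE restraints and no maximum pairing distance. A slope of 2.6 and an intercept of −0.8 kcal/mol are workable starting values.

2. Compute it again without restraints, holding everything else constant. This costs little, although recovery is only partial and the frequency of false leads is unknown.

3. Merge the long-range helices from both structures and look for any that overlap the mutated site. Each fold has a role, since the restrained one finds functional helices that the sequence alone does not reveal.

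4. Retain those helices even if a strand is highly reactive or the restrained model pairs it with something else. Both features occur in functional pairings.

5. Compare the merged list with known or covarying distant pairings. If some are missing, first try lifting forced terminal structures and using a pseudoknot-aware or direct complementarity search. Forced ends and the exclusion of pseudoknots may be blocking them in both folds.

6. For each proposed partner, make the change that complements your silent mutation, preserving the encoded protein where possible. Assay it alone and together with the original mutation, and repeat small effects under competition.

If a pairing is responsible, expect each single change to lower translation and the combination to restore it. Run these rescue tests before committing to codon or protein-binding work, and base the next project on RNA pairing if a partner rescues.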